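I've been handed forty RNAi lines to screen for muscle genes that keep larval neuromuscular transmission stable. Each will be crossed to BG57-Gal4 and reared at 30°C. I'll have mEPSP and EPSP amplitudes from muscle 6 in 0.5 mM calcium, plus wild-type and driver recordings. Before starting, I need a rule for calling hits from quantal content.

Requiring a difference from both controls is tempting, but could discard real hits. Reared this warm, driver-only larvae have minis 35–40% smaller and quantal content about 50% higher than wild type. A junction that fails to compensate can therefore show wild-type quantal content despite a badly reduced EPSP.

I'll score against the heterozygous driver carrying a neutral hairpin, reading both amplitudes. Smaller minis with an unchanged EPSP mean full compensation. Heat-associated failure is known for a dominant-negative receptor, though not for RNAi, so I'll retest failures at 25°C with knockdown verified.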